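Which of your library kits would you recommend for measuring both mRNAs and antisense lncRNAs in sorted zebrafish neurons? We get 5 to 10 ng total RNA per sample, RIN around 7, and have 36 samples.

I'd choose a stranded, random-primed total RNA kit designed for low input, and my first pick is Takara's SMARTer Stranded Total RNA-Seq Pico Input v3, subject to confirming availability when you request a quote. It suits 5 to 10 ng at RIN 7, captures lncRNAs without poly(A) tails, and includes UMIs for removing PCR duplicates.

The catch is that its rRNA removal is designed for mammals, so zebrafish libraries may retain substantial rRNA. Pilot two or three spare samples at a few million reads each. If rRNA is below roughly 30%, simply sequence a little deeper. If it is much higher, use zebrafish-specific depletion, such as riboPOOLs, followed by a low-input stranded prep, and pilot that too because your input is near the lower limit.

A stranded poly(A) kit rated for your input is only preferable if you know your lncRNAs are polyadenylated. Avoid standard SMART-Seq mRNA kits, which lose the strand information you need.

Treat with DNase, since genomic DNA looks like antisense signal, and sort directly into lysis buffer if you are still collecting. Use the same input, say 5 ng, and PCR cycle number for all 36, with unique dual indexes and conditions balanced across batches. Aim for 40 to 50 million read pairs per sample after rRNA filtering.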